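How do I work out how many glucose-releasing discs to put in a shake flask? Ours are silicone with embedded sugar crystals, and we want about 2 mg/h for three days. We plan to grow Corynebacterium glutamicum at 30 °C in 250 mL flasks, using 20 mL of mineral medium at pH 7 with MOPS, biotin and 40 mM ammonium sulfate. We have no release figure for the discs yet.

You need a rate per disc, and the discs will be in direct contact with the medium they feed. Whenever the surrounding liquid can enter a dispenser, its ingredients may affect what comes out. A rate measured in something simpler can therefore mislead, even when the obvious physical properties agree.

In your recipe, I would watch the 80 mM ammonium. If it lowers the discs' output, a count based on buffer would leave the flasks underfed, and you might blame the strain for growing slowly.

The grounds for suspicion come from standard FeedPlates, which also hold glucose crystals in silicone. There, ammonium at about 20 mM or more halves measurable delivery, possibly through a reaction with glucose inside the matrix. Ammonium-free buffer thus gives about double the right figure despite matched pH and osmolality. However, a reformulated high-release silicone is nearly unaffected, so you can't simply borrow the factor of two for your discs.

Put discs in 20 mL of your complete sterile medium, at 30 °C and your intended shaking speed. Assay three flasks per time point across the 72 hours, correcting for evaporation by weight. Plot glucose mass per disc against time and fit the straight portion, leaving the intercept free to capture any early burst. A parallel set in matched ammonium-free buffer should show whether your discs are sensitive. Either way, get your disc count by dividing 2 mg/h by the slope measured in the real medium.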